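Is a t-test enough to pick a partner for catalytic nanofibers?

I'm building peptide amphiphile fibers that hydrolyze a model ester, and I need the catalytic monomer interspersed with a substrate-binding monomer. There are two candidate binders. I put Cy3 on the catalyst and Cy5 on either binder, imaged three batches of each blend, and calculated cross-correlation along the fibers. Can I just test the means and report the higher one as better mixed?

Comparing means under one labeling scheme is customary, but it assumes the dyes affect both blends equally. Simply switching Cy3 and Cy5 can move a blend's mean and reshape its distribution, so even a significant difference may come from labeling. Few monomer families have been checked, so find out directly.

Prepare both conjugates of your three monomers and image all four co-assemblies. Keep their distributions apart. If switching flips the winner or shifts scores about as much as the binders differ, imaging cannot choose.

Either way, base your claim on unlabeled fibers, titrated until circular dichroism near 220 nm is steady. At constant total concentration, vary the catalyst's mole fraction x and compare the signal with xθcatalyst + (1 − x)θbinder, calculated from pure samples. Disagreement beyond replicate error suggests interspersion.

Also dilute equimolar and single-component fibers 100-fold into D2O, making sure they stay assembled. With distinguishable masses, mass spectrometry over minutes to days shows whether catalyst and binder converge in exchange rate. Call a binder better mixed when both readouts favor it.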